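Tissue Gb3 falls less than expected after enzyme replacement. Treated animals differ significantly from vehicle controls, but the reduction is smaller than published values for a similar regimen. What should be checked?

Check the active dose actually delivered first, then how closely your experiment matches the published one. A significant reduction shows that the enzyme works, and a smaller effect most often reflects lower exposure or different animals and timing.

Assay a retained dosing solution against fresh stock, and compare specific activity with the published material. Alpha-galactosidase loses activity at neutral pH and can adsorb to plastic when dilute, so prepare it just before use in a mildly acidic formulation. Review the injection records too, because partial tail vein misses produce a few poor responders that pull down the mean. Normal activity doesn't guarantee uptake, which depends on mannose-6-phosphate content and sialylation.

Next, compare sex, age, strain, number of doses and time from last dose to harvest. Older animals start with more storage, and male mice have much more kidney Gb3 than females. Compare the same organ, since liver clears readily, heart less so and kidney only partly. With several weeks of dosing, test for anti-drug antibodies, particularly if the response faded.

Then check the calculation. Percent reduction in total Gb3 is smaller than percent reduction in the excess over wild type, and different isoform panels give different answers. In mouse kidney, at least in males, mono- and di-hydroxylated Gb3 respond little to enzyme, so including them shrinks the reduction. If that's your tissue, compare each class and the non-hydroxylated sum with vehicle separately, then recalculate using the published panel. Dilute and rerun a few vehicle samples, because detector saturation at the high end makes the reduction look smaller.

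The quickest way to separate these is to plot individual animals and measure liver Gb3 alongside your target tissue, adding enzyme activity if harvest was within a few days of dosing. Poor liver clearance points to the material or its delivery. A cleared liver with low activity elsewhere points to distribution, which you can follow up with an uptake assay in Fabry fibroblasts, with and without 5 mM mannose-6-phosphate.

If nothing turns up, run a small comparison with agalsidase beta at 1 mg/kg. If both perform alike, your result is probably right for your model, and that comparator is a better benchmark than the published figure.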